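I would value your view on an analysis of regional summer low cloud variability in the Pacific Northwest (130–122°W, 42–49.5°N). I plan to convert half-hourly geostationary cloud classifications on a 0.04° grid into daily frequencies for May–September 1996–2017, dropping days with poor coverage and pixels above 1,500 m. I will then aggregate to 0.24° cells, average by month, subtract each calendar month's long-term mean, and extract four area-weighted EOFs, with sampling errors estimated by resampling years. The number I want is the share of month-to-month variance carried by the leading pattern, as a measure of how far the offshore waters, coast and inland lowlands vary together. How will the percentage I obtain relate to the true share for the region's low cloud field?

An EOF's share is its eigenvalue divided by the total variance of the anomaly field. Averaging pixels removes variance within cells while preserving broad patterns, so it reduces the denominator more than the leading eigenvalue and tends to raise the percentage.

Could cells roughly 20 by 27 km remove enough to matter along the coast and mountains? The sharpest boundaries there belong largely to the mean cloud field, which you subtract. What remains is monthly departures driven mainly by circulation, inversion strength and sea surface temperature, which are coherent over hundreds of kilometres. Shifting cloud edges contribute some fine structure, but occupy little of a domain this large. As a rough illustration, if 5% of the variance lay within cells, a true share of 50% would appear as about 53%. That would not change the leading pattern or your interpretation.

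Your percentage should therefore be a good estimate of the true share for the retained area, probably high by no more than a few points. With 110 months from 22 summers, sampling uncertainty is likely to be comparable or larger, and resampling whole years captures it appropriately. Divide by the variance of the full field, including modes beyond your four, and report the value with its interval and grid size. The loading map will show how strongly the offshore waters, coast and lowlands each take part.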